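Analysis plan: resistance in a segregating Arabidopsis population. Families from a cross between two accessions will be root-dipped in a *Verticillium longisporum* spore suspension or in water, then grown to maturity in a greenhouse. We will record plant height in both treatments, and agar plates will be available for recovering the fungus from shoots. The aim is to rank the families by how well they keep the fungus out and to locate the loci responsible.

The natural first move is to call the least stunted families resistant, but that ranking can run backwards. In Bur × Ler grown in winter or spring, more colonised families tend to be less stunted, although the traits map to different loci. Slow developers are both less colonised and more stunted, which probably explains this. Other crosses may or may not behave alike, so we will check ours each season.

1. Using about 30 inoculated and 15 mock plants per family, we will record relative height (inoculated divided by mock), days to maturity in mocks, and the percentage of shoot tips yielding fungus on agar when the first siliques mature.
2. We will correlate relative height with colonisation. A positive value means that taller families carry more fungus.
3. We will bootstrap their partial correlation, adjusting for maturity. If the association disappears, we will compare families within maturity groups.
4. We will map each trait separately, retaining unadjusted maps because adjustment can hide resistance loci linked to development genes.

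Unless stunting rises strongly with colonisation, the ranking will rest on plating.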